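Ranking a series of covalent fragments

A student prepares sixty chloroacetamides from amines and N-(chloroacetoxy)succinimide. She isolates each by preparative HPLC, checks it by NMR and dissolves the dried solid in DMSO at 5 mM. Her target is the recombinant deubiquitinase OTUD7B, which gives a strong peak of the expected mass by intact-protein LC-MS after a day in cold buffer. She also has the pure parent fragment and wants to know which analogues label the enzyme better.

The first thing to establish is what enters the assay along with each fragment. Crude coupling mixtures contain leftover activated ester, which can acylate protein and is often destroyed with hydroxylamine. That hydroxylamine carries over and can cause some proteins, including OTUD7B, to lose their mass signal. Crude libraries therefore call for a tolerance test on each protein, with sensitive ones screened unquenched if the background allows.

These compounds, however, were isolated by HPLC. There is no ester to destroy and no hydroxylamine to carry over, so the student can run an ordinary labelling screen.

1. Prepare the enzyme at 0.5–1 µM in 25 mM HEPES pH 7.5 and 50 mM NaCl.
2. Dilute each stock a hundredfold into the protein, giving 50 µM compound and 1% DMSO. Include DMSO-only wells and the parent at 50 µM.
3. Incubate for 24 hours at 4 °C, keeping the timing consistent because covalent labelling accumulates.
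4. Acquire and deconvolute the spectra, confirming that the DMSO wells show the usual unmodified peak.
5. Locate each adduct at the protein mass plus the compound mass, minus about 36.5 Da for the loss of HCl.
6. Divide the single-adduct intensity by the summed intensities of unmodified and modified protein, and multiply by 100 to obtain percentage labelling.
7. Reject compounds that add more than once. Among the rest, call a hit when labelling exceeds that of the parent.

The comparison with the parent, at equal concentration and incubation time, answers her question. It does not establish selectivity, since an analogue may label more simply because it is more reactive or lipophilic. The best compounds should go on to a separate test, such as competitive profiling in lysate.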